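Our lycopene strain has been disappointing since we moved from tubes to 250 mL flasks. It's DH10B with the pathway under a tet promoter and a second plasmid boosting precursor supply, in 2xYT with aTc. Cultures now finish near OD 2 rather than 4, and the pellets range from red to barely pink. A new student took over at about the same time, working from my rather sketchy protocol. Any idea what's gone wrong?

My first suspect is that the induction changed with the handover. If aTc now goes in earlier or at a higher dose, the pathway slows growth and favours cells that have lost or inactivated it, which would explain both the low OD and the erratic colour. Go back to your old timing and dose, or try 25 to 100 ng/mL at OD 0.5. Check the dilution arithmetic and use a fresh stock kept in the dark.

Aeration is a close second. A flask holding 100 mL or more can be much worse aerated than a slanted tube, limiting both biomass and lycopene. Use 25 mL per 250 mL flask at 220 to 250 rpm with a loose closure, and baffles if you have them.

The third is the inoculum. Old plates, serially passaged starters or a missing antibiotic let nonproducers take over, although that explains pale pellets better than low density. Start from fresh colonies, keep both antibiotics in throughout and leave aTc out of the starters. If either plasmid relies on ampicillin, switch to carbenicillin.

To separate these, first have the student show you exactly what they do, including the OD reading, since an undiluted culture at OD 4 can read about 2. Then split one fresh starter and have each of you run tubes and flasks your own way. If only the student's cultures fail, in both vessels, it's induction or medium. If flasks fail while tubes work, it's aeration. If everything works, the old inoculum was probably responsible. Also plate a pale culture without antibiotics and patch colonies onto each one. Sensitive colonies indicate plasmid loss, while doubly resistant ones that stay pale on induction suggest mutation, in which case retransform from verified plasmids.

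If the flasks still lag, try 30 °C after induction and harvest at 24 to 48 hours. Compare yields by acetone extraction in dim light, reading at about 474 nm and normalising to OD, because pellet colour is only a rough guide.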